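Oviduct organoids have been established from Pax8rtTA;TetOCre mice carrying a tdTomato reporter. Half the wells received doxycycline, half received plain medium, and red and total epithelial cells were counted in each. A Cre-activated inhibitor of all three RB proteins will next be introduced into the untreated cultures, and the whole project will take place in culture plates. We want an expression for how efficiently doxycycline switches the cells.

Suppose a fraction L recombines spontaneously, and doxycycline converts a fraction E of the remainder. Untreated wells measure L, while treated wells measure T = L + E(1 − L). Therefore E = (T − L)/(1 − L).

In animals, every tissue the mutation could harm needs its own L. This driver recombines in untreated thymic epithelium despite a clean oviduct, so RB family inactivation can cause fatal thymic overgrowth.

Here the inhibitor exists only in cultured oviduct cells, and no thymus will carry it. Compare the wells as usual, and report L and E.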